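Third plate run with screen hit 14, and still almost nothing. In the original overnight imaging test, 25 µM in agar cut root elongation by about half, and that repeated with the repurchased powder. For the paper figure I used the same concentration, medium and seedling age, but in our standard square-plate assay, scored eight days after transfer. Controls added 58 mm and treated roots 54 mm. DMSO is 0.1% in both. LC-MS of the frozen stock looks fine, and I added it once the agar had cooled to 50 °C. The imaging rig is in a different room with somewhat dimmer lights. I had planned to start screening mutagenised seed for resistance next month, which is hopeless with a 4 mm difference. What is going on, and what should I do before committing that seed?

My best bet is that hit 14 works briefly and then stops. Your controls add about 7 mm daily, so one day at half speed would explain nearly the whole 4 mm gap.

Mark tips daily on treated and DMSO plates, and divide each day's treated growth by that day's control growth. A ratio climbing towards 1 shows when the effect fades. Then distinguish these causes, likeliest first:

- The compound decays or precipitates in the plate. Look for crystals, and if you find any, try a lower dose, since more may only add precipitate. Age unplanted plates for three days in the growth room, half wrapped in foil, then compare them with fresh plates in your overnight assay. If only the lit ones fail, use yellow filters or shade the agar. If both fail, pour just before use and transfer every day or two.
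- The seedlings adapt or detoxify it. Aged plates will still work on new seedlings, but recovered seedlings will respond poorly to fresh plates. Use a short assay or try analogues.
- The effect depends on the rig's conditions. Fresh plates will fail even overnight in the growth room, so match the rig's light and temperature.

For the figure, show the time course and score while the compound is still acting, probably at 24 to 48 hours.

Hold the mutagenised seed until a mock screen with a few hundred wild-type seedlings gives almost no overlap between treated and control roots. If inhibition stays brief, select on growth over the first day or two and retest the candidates' progeny.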